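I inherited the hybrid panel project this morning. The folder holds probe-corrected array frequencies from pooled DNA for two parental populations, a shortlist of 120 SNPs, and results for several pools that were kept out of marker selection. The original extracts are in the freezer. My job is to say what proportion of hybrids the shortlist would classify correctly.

The reserved pools won't protect me, since they share the noise and possibly missed rare alleles that exaggerate divergence. I need some pools' members typed singly, so I can measure excess panel Fst against one fixed comparator.

Then I'll move 0 and 1 inward by 0.025 and redraw each frequency f from Beta(kf, k(1 − f)), taking the first draw closer to the opposite population. Starting at 200, I'll lower k until Fst loses at least that excess, and only then simulate. This is a conservative heuristic, so I'd like known hybrids to check it.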